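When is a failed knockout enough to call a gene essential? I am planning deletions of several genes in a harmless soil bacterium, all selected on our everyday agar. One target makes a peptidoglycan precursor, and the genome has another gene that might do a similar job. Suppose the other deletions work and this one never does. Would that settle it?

What stands out is that your target builds the wall and has a possible backup. With that combination, a knockout that fails while others work should make you question the selection plates.

The example to remember is *murG* in walled *Kitasatospora viridifaciens*. You get no deletions by selecting on routine maltose-yeast extract medium (MYM), but you do get them on high-sucrose L-phase medium (LPMA). Once established, the mutant develops and sporulates on MYM like its parent. Failing to recover a mutant on a medium therefore does not prove that it cannot live there.

Whether your bacterium would benefit from LPMA is something your own plates will have to show. Divide one knockout transformation between everyday agar and complete LPMA, horse serum included, and do the same with a dispensable gene. For each medium, divide the number of PCR-confirmed deletions by the number of colonies screened. Keep LPMA candidates on LPMA until sensitive PCR finds no intact copy, and only then compare them with the parent on everyday agar.

Hold off on "essential" and put both media into your first attempt.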